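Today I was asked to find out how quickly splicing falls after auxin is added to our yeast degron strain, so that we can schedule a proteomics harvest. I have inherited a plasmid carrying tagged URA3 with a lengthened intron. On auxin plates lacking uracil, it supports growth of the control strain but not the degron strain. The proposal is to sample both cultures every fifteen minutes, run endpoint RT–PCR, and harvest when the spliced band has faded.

Before collecting any time points, I need a reporter that gives a strong spliced band in undepleted cells. I cannot watch a band fade if it starts at background. The plates offer no assurance, because a trickle of spliced message can feed a colony while hardly registering on a gel. This plasmid may separate the strains precisely because it barely works.

I'll compare it with versions placing the branchpoint 12, 16, 21 and 30 nucleotides from the acceptor, taking care not to introduce a closer acceptor. Each goes into both strains for plating and RT–PCR, with and without auxin. For the time course, I want the one that starts well above background and drops clearly on depletion. That will probably be a middling construct, and I won't reject it if both strains grow with it. The inherited plasmid qualifies only if its starting band is clear.

The most efficient version will run alongside to show that detection works. Then I can choose a harvest time, remembering that existing message must decay before the band fades.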